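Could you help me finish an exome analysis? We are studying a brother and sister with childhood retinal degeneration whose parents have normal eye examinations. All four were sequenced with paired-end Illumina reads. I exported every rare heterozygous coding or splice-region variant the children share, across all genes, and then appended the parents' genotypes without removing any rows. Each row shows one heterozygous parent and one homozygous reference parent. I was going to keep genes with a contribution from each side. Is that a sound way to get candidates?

Yes, it is. That filter causes trouble when the caller overlooks a parent's allele, often beside a homopolymer. The children then share a variant that seems to come from nobody, and its gene disappears unless someone examines the parental reads. Your export would have retained such variants, yet every row already has a carrier parent. There is nothing of that kind to rescue, so proceed as you intended.

1. Mark each row as paternal or maternal according to which parent is heterozygous.

2. Group the rows by gene and retain genes with at least one of each. Those pairs are expected to be in trans. Where all the variants come from one parent, the children have inherited them on the same copy, and you can set that gene aside for this search.

3. Rank the pairs by predicted consequence, population frequency and fit with retinal biology. Both alleles have to be credible. Read about established retinal genes first if you like, but retain the unfamiliar ones.

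4. Give the leading pairs the usual brief check in an alignment viewer before ordering primers. Look for adequate depth, reasonable allele balance and support on both strands.

5. Confirm both variants by Sanger sequencing in all four relatives. If there is an unaffected sibling past the age of onset, test that person too. Under complete penetrance, he or she should not have both.

6. If either allele is predicted to alter splicing, examine RNA from a tissue or cell type that expresses the gene.

Your table covers only shared heterozygous calls, so run separate searches for homozygous variants and exon deletions. It also cannot show an allele that went undetected in either child. If no convincing pair emerges, put your effort into those possibilities, since relaxing the parental requirement on this table would only add pairs inherited from the same side.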